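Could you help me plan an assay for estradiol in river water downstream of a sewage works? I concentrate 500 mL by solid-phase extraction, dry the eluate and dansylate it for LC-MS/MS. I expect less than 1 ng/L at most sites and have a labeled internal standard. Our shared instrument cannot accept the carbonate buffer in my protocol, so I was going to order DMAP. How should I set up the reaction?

Order quinuclidine free base and use it in acetonitrile. It should perform like carbonate, whereas DMAP is likely to sacrifice around a third of your dansyl signal, and over half if you later adopt pyridine-3-sulfonyl chloride. Your labeled standard would correct the concentrations, but it could not rescue peaks too small to quantify. DMAP is suitable with the activated aryl fluoride MPDNP-F, so revisit the base whenever the reagent changes.

Add dansyl chloride and the quinuclidine solution to the dried eluate, with enough base to take up the HCl formed. Heat at 60 °C for 15 minutes, then vary base concentration and time in replicate spiked river extracts until the response levels off.

This advice has a slim evidence base, so derivatize equal spikes in carbonate too, and desalt both sets the same way. Divide the absolute product area with quinuclidine by that with carbonate, aiming for about one. Finally, check for suppression by post-column infusion, send the early-eluting base to waste, and determine your quantification limit in river extract.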